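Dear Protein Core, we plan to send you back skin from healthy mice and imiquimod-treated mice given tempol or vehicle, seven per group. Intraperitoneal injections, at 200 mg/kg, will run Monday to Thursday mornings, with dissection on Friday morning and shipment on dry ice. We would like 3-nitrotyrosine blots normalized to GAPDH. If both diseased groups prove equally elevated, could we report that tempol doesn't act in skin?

Dear colleagues, your only sample comes a full day after the last treatment. Across such a gap, biological systems can drift back together, so equality at the end says little about what came before. Immunologists meet this in mixed blood cultures, where oxygen shortage curbs natural killer cells' granule release at three days but shows no such effect at seven.

Your Friday is their seventh day. Tempol clears quickly, and continuing inflammation probably replenishes nitrated protein, so you would risk publishing a false negative.

Matching lanes would therefore not support that statement. In this model, 3-nitrotyrosine falls within 30 minutes of tempol and climbs back by 24 hours, even in mice whose pathology improves. Please add a Friday injection of drug or vehicle, after any thickness measurements, and snap-freeze skin 30 minutes later. If you also want to test persistence, keep separate 24-hour groups, and mark the interval on every tube.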